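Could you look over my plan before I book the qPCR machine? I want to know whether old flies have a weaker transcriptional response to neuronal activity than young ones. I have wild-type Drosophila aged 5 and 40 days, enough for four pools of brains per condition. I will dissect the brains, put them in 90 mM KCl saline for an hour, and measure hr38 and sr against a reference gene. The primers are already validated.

The customary one-hour harvest suits optogenetic or thermogenetic firing, but it is too early for KCl, which induces these genes more slowly in dissected fly brains. Expect only two- to threefold for hr38, a little over one cycle, and less for sr. An age difference within that small rise could disappear into replicate scatter.

Plan on 90 minutes instead.

1. Make the 90 mM KCl saline with an equal molar reduction in NaCl to preserve osmolarity.
2. For each age, prepare KCl pools, time-matched saline pools and freshly dissected pools. These separate depolarization from incubation stress.
3. Incubate continuously for 90 minutes and lyse at once.
4. Compare hr38 induction over saline between the ages.

The timing evidence is thin, and the peak may come later. If you can spare brains, pilot 60, 90 and 120 minutes, adding a heat-shock transcript to the panel. Take the earliest time at which hr38 clearly exceeds controls and stress no longer dominates, and use it for both ages.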